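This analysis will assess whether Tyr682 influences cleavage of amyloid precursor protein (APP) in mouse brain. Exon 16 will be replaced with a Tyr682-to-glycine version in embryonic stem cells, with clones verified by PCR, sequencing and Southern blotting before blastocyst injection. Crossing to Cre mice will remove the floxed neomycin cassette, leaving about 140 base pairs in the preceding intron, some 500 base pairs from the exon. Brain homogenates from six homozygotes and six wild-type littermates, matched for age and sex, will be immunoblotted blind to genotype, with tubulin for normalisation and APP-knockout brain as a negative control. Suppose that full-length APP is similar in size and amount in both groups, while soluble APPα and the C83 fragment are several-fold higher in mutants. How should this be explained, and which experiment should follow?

The first consideration is whether engineering the locus, independently of the substitution, could have changed APP expression or splicing. A retained neomycin cassette can do this, but it has been removed, and a 140-base-pair remnant some 500 base pairs from the exon is well clear of the usual splice signals. More decisively, full-length APP is normal in size and amount. Overexpression sufficient to raise the fragments several-fold should raise the precursor too, and substantial mis-splicing should change its abundance or pattern. A locus artefact is therefore unlikely.

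A second possibility is slower fragment clearance. C83 could accumulate if the altered tail made it a poorer substrate for γ-secretase or lysosomal degradation. However, soluble APPα contains none of that tail, has the same sequence in both genotypes and rises as well. These are the two products of a single α-secretase cut, so their joint increase points to greater production, although slower clearance might add to the C83 signal. Unchanged full-length APP is compatible with this, since much of that pool is immature or intracellular, and cleavage can increase at the expense of other disposal routes.

The best explanation is that Tyr682 normally restrains α-cleavage of APP in the brain. It lies in the cytoplasmic YENPTY motif, which binds adaptors governing internalisation and sorting. Replacing it with glycine probably leaves APP longer at the cell surface, where α-secretase is active. The blots support the change in processing, but do not establish that mechanism or a specific role for phosphorylation.

The next experiment should measure surface APP and its internalisation in primary neurons from both genotypes, using reversible surface biotinylation with an α-secretase inhibitor present so that shedding does not confound uptake. Slower internalisation and more surface APP are expected in mutants. Parallel uninhibited cultures should release soluble APPα faster, while soluble APPβ and Aβ measurements would show whether processing has been diverted from the β-secretase route.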